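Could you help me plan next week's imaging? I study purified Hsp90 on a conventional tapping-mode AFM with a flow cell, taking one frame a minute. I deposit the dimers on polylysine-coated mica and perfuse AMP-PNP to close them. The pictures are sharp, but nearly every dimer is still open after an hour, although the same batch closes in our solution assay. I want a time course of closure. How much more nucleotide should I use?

Change the surface before the dose. The grip that gives you sharp pictures may stop the subunits from moving, and polylysine's positive charge may also trap nucleotide. Extra AMP-PNP could leave you timing a restrained protein.

1. Cover freshly cleaved, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature to weaken electrostatic attachment.
2. Rinse into your assay buffer, adsorb Hsp90 for about 30 minutes, and rinse gently. Aim for at least ten separate dimers per field.
3. Record a baseline, then slowly perfuse the concentration that works in solution.
4. Let the dimers wander. Find them again in each frame, align them, and average about ten at each time after addition, without selecting for closed shapes. Inspect the individual images too.
5. Repeat with buffer alone to check for effects of flow.

The evidence for this approach comes from the channel P2X4, so compare both surfaces with your protein under identical buffer and delivery conditions. Keep the weakest attachment that your slower scanner can image.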